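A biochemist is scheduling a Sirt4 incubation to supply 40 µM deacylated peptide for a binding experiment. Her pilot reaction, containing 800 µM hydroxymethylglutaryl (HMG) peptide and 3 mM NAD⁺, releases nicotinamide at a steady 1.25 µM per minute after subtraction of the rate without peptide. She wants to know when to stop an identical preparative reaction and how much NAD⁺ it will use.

Both answers follow from the two fates of cleaved NAD⁺. Let D be the amount that completes deacylation, H the peptide-stimulated hydrolysis that leaves lysine modified, and B the background. Each releases nicotinamide, so the sample reports D + H + B. The blank reports only B, leaving a net signal N = D + H.

Define f = D/N. For a steady net release rate v, product is D = f × v × t. Reaching a target P therefore takes t = P/(f × v) and consumes P/f of NAD⁺ above background.

For acetyl peptide, H is negligible and f approaches 1. Being a good substrate does not ensure this, and for HMG peptide f is roughly 0.4. She thus needs about 40/(0.4 × 1.25) = 80 minutes and 100 µM NAD⁺, provided the rate holds. Stopping at the uncorrected 32 minutes would supply only about 16 µM.

Since 0.4 has a slender basis, she should determine D and N together in her pilot, measuring D by LC-MS against standards. She should also quantify the final product directly before the binding experiment.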